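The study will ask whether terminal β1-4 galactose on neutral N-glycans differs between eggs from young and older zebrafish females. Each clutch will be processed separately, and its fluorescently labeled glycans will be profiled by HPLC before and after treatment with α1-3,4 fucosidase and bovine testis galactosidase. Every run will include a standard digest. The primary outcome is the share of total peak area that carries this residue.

Unchanged retention will not count as absence. A Galβ1-4Gal terminus survives this galactosidase and prevents fucose removal, so an age difference in capping could masquerade as a difference in terminal galactose. Conventional standards cannot detect this failure. All persistent peaks and partial products will undergo LC-MS and MS/MS to look for extra antennal hexose. Positive calls will require linkage-specific digestion or independent structural evidence. Negative calls will require exclusion by composition, structure, or digests validated on capped and fucosylated antennae. Remaining area will be reported separately for each age group as "resistant, unresolved."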